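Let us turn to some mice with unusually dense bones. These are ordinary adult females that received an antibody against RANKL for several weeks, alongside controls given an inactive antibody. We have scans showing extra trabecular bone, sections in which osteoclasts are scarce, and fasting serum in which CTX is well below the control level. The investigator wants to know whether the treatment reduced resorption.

Before trusting the serum, recall which animals make it deceptive. They have dense bones crowded with osteoclasts that work poorly. Their CTX can be well above normal, probably because so many cells each contribute a little, and dividing by TRAcP 5b may fail because TRAP secretion can be impaired as well. For those mice, you measure resorption in culture, using spleen cells when bone has replaced the marrow.

Now look at our sections. Osteoclasts are scarce, just as you would expect after blocking the signal that produces them. There is no swollen population to inflate the marker, so we proceed normally.

Check that both groups were bled at the same time of day and that the readings are within the assay's range. Calculate the treated/control CTX ratio and its confidence interval, with one value per mouse. If the interval is below one, report suppressed resorption, and present the cell counts and bone volume alongside it. You can answer this investigator without culturing anything.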